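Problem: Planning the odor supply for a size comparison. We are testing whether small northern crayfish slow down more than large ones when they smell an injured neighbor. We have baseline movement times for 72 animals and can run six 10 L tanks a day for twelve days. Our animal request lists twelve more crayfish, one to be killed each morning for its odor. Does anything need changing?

Your results would confuse differences between donors with differences between days, and cost four times the donors needed. Wound rinse stays active for about a month at −20°C, even when diluted a hundredfold. Chill and kill three donors, including both sexes, in one session. Cut both claw palms and three abdominal joints, flushing each face with 10 mL of water. Filter, pool and immediately freeze daily portions. Thaw one daily, dilute it tenfold and deliver 20 mL per tank within 3.5 hours. Laboratories report mixed results with freezing, so check against water controls throughout.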